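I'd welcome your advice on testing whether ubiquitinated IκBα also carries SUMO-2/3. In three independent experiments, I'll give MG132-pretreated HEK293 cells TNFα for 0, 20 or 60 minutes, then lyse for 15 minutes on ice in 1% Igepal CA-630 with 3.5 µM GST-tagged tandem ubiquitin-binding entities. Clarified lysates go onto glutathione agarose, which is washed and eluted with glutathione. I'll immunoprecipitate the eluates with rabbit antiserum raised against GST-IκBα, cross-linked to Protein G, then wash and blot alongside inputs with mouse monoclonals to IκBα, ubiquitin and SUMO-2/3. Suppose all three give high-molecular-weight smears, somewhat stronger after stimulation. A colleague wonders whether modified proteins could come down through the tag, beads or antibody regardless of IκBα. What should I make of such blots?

The GST-tagged ubiquitin-binding entities (TUBEs) collect polyubiquitinated proteins generally, including the mixed SUMO-ubiquitin conjugates that accumulate with MG132. IκBα is a small fraction of these. Glutathione then releases the GST-TUBEs with their cargo still attached. At 3.5 µM, each millilitre of lysate contributes roughly 200 µg of GST fusion protein.

Ordinary sticking to tag or beads should be modest after two washed purifications. However, antiserum raised against GST-IκBα will almost certainly contain anti-GST antibodies unless they have been removed. These will precipitate the abundant GST-TUBEs and their whole cargo. Neither cross-linking nor detection with mouse monoclonals prevents this.

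All three smears could therefore appear with SUMO and IκBα on entirely different molecules, and stimulation could strengthen them by changing the captured pool. Non-immune IgG would look misleadingly clean because it lacks anti-GST.

The colleague is right: these blots support IκBα ubiquitination but do not show that it carries SUMO-2/3. Use an IκBα antibody raised without GST, or deplete the serum against GST and confirm that it no longer precipitates TUBE alone. Heat the eluate in SDS and dilute before immunoprecipitation, since TUBEs can also bridge separate conjugates. A SUMO smear that survives this and disappears in IκBα-depleted cells would support dual modification.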